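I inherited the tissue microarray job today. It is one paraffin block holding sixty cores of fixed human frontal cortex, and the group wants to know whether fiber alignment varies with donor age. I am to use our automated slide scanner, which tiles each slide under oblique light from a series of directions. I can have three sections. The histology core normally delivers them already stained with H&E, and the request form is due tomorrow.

I must ask for the sections with their wax left on and scan them that way. These cores are gray matter, whose scattering orientations vanish into noise after xylene and return only partly with H&E. Any white matter at a core's edge would still map and falsely reassure me. Paraffin scatters strongly, so I'll replace the scanner's stained-slide preset with a shorter, fixed exposure. The advantage has had little testing, so I'll check that two consecutive waxed sections give matching cortical directions. Only then will I send one back for staining.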